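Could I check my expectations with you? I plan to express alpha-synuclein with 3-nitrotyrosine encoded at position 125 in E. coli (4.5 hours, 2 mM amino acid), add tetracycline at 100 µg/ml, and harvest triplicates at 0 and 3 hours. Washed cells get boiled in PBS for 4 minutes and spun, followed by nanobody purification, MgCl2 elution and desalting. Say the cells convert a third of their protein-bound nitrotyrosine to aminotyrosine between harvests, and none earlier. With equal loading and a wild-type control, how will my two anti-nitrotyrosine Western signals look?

The step I'd look at hardest is boiling, because hot thiols with haem or metals can reduce nitrotyrosine, and a lysate contains all of these. However, you add no reductant, the cells' own thiols are diluted into PBS, and the heating lasts only four minutes. Any loss should be small, and an equal fractional loss at both harvests cancels. To distort the ratio, the older cells would need substantially more reducing activity during that boil, which is unlikely. DTT in the gel buffer is also a minor concern once purification has removed the haem proteins, and you can omit it because synuclein has no cysteine.

Continued translation could replenish nitrated protein, but 100 µg/ml tetracycline should stop it in sensitive cells. Just confirm that your suppressor plasmid isn't one that carries tetracycline resistance. Washing, MgCl2 and desalting won't reduce the nitro group.

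Expect a clear band at about 15 kDa at time zero and a band in the same position at roughly two thirds of that intensity at three hours, with wild type essentially blank. Aminotyrosine isn't recognised by the antibody and causes no visible shift. The drop will look modest by eye, so quantify unsaturated bands against total synuclein.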